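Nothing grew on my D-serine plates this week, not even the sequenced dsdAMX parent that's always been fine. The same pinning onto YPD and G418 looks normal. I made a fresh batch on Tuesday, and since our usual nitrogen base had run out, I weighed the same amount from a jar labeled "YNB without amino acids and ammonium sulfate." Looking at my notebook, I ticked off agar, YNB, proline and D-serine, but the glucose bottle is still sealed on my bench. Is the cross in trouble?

No, the cross is fine. The sealed bottle says you almost certainly left out the glucose, so even the dsdAMX parent had no usable carbon source.

Remake the plates with 2 percent glucose (20 g/L), added from a sterile stock after autoclaving, along with your usual proline and filter-sterilized D-serine. That nitrogen base is the right one, since ammonium suppresses D-serine uptake. Use 1.7 g/L, and check your recipe, because 6.7 g/L is the amount for the version containing ammonium sulfate.

Repin from the YPD plate with both parents as controls, and expect to score in two to three days. If the dsdAMX parent still fails, check the D-serine concentration and whether your old base supplied a supplement that your strains need.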